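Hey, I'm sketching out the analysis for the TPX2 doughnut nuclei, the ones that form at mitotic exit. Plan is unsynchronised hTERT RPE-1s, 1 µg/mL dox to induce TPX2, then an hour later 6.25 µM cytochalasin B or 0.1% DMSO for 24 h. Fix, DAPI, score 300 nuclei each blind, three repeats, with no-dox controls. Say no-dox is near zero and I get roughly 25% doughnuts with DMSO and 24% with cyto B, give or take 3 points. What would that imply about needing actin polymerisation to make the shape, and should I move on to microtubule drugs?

Let's draw the timeline first. Cytochalasin arrives an hour after dox, before much TPX2 has accumulated, and the no-dox cultures have almost no doughnuts. So essentially every doughnut we count formed with the drug present. DMSO at 0.1% is matched and mild, and dox is the same in both arms.

What else does cytochalasin B do? It blocks cytokinesis, but a division still yields two nuclei, now sharing a cell. Because we score nuclei, our denominator is largely preserved, provided we don't mistake the gap between two touching nuclei for a hole. The no-dox cytochalasin wells check that.

It also inhibits glucose transport, and actin disruption can hold RPE-1 cells in G1. Both could reduce the number passing through mitosis, but that would lower the doughnut count. To hide a real requirement for actin, we would need something pushing the count up, and neither effect offers that.

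Could the drug simply be doing too little? This dose is about 3 µg/mL, a standard one for blocking cytokinesis, though it caps filament ends without removing all F-actin. Our own slides give us the check: plenty of binucleate cells, with doughnuts in them, show that the shape formed during a division in which actin function was impaired.

So we would read 25% versus 24% as showing that normal, cytochalasin-sensitive actin polymerisation is not needed to make the shape, although a contribution of a few points remains possible. Yes, we should move on to microtubules. There the timing matters, because 24 hours of nocodazole or taxol would arrest cells in mitosis and prevent normal nuclear reassembly. We would add the drug around anaphase onset under live imaging, or force exit with an Mps1 inhibitor alongside an inhibitor-only control, and score the nuclei that then form.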